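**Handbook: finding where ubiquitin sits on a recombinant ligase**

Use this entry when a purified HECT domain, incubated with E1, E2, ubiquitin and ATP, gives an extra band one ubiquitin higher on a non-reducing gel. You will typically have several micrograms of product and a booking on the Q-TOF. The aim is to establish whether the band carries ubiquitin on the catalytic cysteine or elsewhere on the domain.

Such bands arise when the catalytic cysteine accepts ubiquitin as a thioester, or passes it to another residue. Trypsin leaves diglycine at either position. Searching only lysines, on the assumption that thioesters never survive, can discard the answer.

1. Incubate wild-type E2 and its catalytic Cys-to-Ser mutant with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C, pH 7.5. These test thioester and oxyester survival, which is documented for just one purified enzyme. Include ATP-free reactions.
2. Leave out DTT and mercaptoethanol, which cleave thioesters, and iodoacetamide, which can mimic diglycine.
3. Denature weak samples in room-temperature SDS. Plentiful conjugates can tolerate boiling, since identification needs only a surviving fraction.
4. Trypsinise all bands overnight in 50 mM ammonium bicarbonate, so that standards and ligase face equal conditions.
5. Search Lys, Cys, Ser and Thr for +114.0429 Da. Exclude artefacts by demanding accurate mass, localising fragments and ATP dependence.
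6. If only the standards succeed, try Arg-C Ultra with Lys-C for 3 hours at pH 5 and 37 °C to limit hydrolysis. Its benefit for diglycine is untested, so run the standards too.
7. Never convert intensity into occupancy, because losses may be large.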